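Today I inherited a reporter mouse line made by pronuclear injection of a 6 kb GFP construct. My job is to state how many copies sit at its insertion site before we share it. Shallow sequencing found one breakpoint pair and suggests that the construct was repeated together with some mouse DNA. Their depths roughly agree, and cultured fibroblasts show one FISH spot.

Depth gives me a total, calculated as 2 × construct depth / baseline mouse depth, but it gives those copies no address. Injected DNA often forms head-to-tail arrays. One of those could sit near the mixed array, share its spot, and fit within my depth error, with neither of its two host junctions sampled.

So I will split the total first. On a construct-probed Southern blot, a noncutter will check for free copies. A single cutter will release 6 kb units from pure tandems and junction fragments from construct-mouse repeats. My estimate for the mapped array is the total multiplied by the proportion of signal in those junction fragments.

I also need fiber-FISH from the same culture, with construct and flank labeled differently and the DNA counterstained. I will sort about a hundred construct-bearing fibers, taking care to include flankless ones. Since breakage shortens arrays, I will compare the highest alternating counts with the blot.

I have no good figure for how common mixed arrangements are in mice. Without these checks, my description must leave additional construct-only arrays open.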